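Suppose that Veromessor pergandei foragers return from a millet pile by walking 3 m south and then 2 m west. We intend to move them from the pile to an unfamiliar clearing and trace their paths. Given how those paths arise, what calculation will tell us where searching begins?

Equating the first turn with search discards a directed segment. Path integration, the running position estimate, triggers a roughly westward turn after about 1.5–2.25 m, so distance cannot identify retracing.

Assume that searching ants share no heading. Their unit heading vectors then tend to cancel, whereas directed ones add. For n headings θ, measured from each segment's start, agreement is r = √[(Σcos θ)² + (Σsin θ)²]/n, giving Rayleigh's Z = nr².

Therefore record beyond turn two and test each segment. Score significant westward clustering as reorientation and the later scatter as probable search.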